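An assay that works for one form of a molecule may report other forms as missing. The enzyme PTEN, for example, gives an oxidized band on antibody blots after peroxide treatment. After S-nitrosocysteine, a common antibody barely detects the oxidized product, probably because its binding site is masked, and oxidation is underestimated.

Likewise, antithrombin binds only some of the 3-O-sulfated motifs in the cell-surface sugar heparan sulfate. Deleting one sulfating enzyme can abolish binding while most of the modification remains. In both cases, part of the target is mistaken for all of it.

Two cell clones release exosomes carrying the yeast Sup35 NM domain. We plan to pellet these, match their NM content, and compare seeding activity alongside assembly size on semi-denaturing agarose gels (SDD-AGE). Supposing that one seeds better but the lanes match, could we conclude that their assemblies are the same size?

That conclusion asks one method to speak for every form, although differences among forms it misses leave no trace. SDD-AGE is as selective as the antibody or antithrombin: it preserves only SDS-resistant assemblies and resolves small ones poorly. We could therefore dismiss a real size difference. Here sample preparation can itself destroy the evidence, so changing antibodies would not help.

Exosomes that match by SDD-AGE can differ markedly in small oligomers. Cross-link unlysed vesicles in PBS with 0.005% glutaraldehyde for 15 minutes at 37°C, before any detergent. Quench with Tris, run SDS-PAGE, and blot, comparing monomer, oligomers and larger material. Include exosomes carrying only soluble NM, because they can give a smear that their lysate does not. Count particles before attributing better seeding to assembly size.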